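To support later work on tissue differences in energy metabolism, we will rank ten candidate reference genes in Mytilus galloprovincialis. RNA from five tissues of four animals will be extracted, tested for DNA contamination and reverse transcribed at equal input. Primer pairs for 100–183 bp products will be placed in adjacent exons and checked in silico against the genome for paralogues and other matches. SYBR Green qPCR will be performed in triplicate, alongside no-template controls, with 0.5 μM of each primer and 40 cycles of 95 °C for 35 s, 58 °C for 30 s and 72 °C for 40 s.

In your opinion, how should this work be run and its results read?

SYBR Green reports any double-stranded DNA, so a Cq represents the intended transcript when that is the dominant product. Could these primers be measuring something else? A rival template would need two well-matched sites, facing each other a short distance apart. The genome search screens for those, the DNA test and exon placement cover genomic carryover, and the no-template controls reveal primer dimers. Off-target signal is therefore unlikely to alter the ranking, and the usual end-of-run melt curve is enough confirmation.

Run the work as designed. Estimate each pair's efficiency from a dilution series of pooled cDNA, aiming for roughly 90–110%. The twenty samples in triplicate take 60 wells, so each gene fits on one plate with its standards and controls. Average triplicates that agree within about 0.3–0.5 cycles, and treat the animals as the biological replicates.

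Because RNA input is equal, first plot each gene's Cq by tissue, remembering that one cycle is about a twofold difference. Then rank the efficiency-corrected quantities with geNorm and with NormFinder, using tissue as the grouping factor. Lower stability values are better, although with four animals, close neighbours should be treated as ties.

The genes that rank well by both methods and show little shift between tissues are your references. Use the geometric mean of the best two or three, preferably from different pathways, to normalise the energy metabolism genes.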